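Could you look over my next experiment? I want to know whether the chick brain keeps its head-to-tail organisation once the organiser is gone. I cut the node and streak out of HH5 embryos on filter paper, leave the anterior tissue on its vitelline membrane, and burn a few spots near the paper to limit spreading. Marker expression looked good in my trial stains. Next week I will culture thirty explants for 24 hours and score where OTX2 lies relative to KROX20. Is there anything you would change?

Push the cut sides together with an eyelash knife until they touch, then burn spots all around the explant, close to its edge, using a soldering iron at about 250°C. Do both, so that the midline heals. With an open slot and distant burns, the neural plate halves collide and protrude backwards into the gap. That often puts OTX2 behind KROX20 through movement alone, which you could mistake for lost polarity. Record orientation before incubating. Support for this fix comes from example movies and stains, so film a pilot and find a burn distance that holds the edges together without scorching.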